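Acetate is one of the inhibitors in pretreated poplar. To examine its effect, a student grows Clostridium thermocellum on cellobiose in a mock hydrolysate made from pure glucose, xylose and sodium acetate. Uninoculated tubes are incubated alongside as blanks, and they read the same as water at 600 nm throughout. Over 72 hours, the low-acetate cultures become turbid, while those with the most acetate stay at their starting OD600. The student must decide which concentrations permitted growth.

Before interpreting a flat trace, consider whether the medium has any absorbance to lose. Real poplar hydrolysate is brown, and both wild-type and tolerant C. thermocellum can lighten it enough to read below an uninoculated blank. In such a medium, fading may cancel modest growth, so a verdict of no growth requires a blank of the culture's own supernatant or an independent measure of biomass.

That error can never exceed the absorbance of the medium itself. This mock hydrolysate reads the same as water, so there is no background whose loss could conceal cells. The ordinary blank is appropriate.

Subtract the blank from each culture reading, then subtract that culture's blanked value at time zero. Score growth wherever the increase exceeds the scatter among replicates. The turbid low-acetate tubes show that the inoculum was viable.

The student should report growth at low acetate and no detectable growth within 72 hours at the highest concentration. The duration belongs in the conclusion because inhibited cultures sometimes begin growing after a much longer lag.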